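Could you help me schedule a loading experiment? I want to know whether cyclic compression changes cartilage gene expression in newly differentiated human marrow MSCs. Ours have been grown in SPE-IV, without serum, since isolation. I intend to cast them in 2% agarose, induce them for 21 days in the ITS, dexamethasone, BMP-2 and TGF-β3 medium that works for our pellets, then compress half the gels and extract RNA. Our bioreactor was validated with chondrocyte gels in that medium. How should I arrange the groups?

Add 5% SPE-IV to every group's induction medium, from casting onward. Without it, marrow MSCs expanded serum-free can be dying in agarose by day 10, so you could end up loading largely dead constructs and extracting RNA from a few survivors. Your pellets and chondrocyte gels cannot reveal this, because both survive without the supplement. At 5%, it supports survival while allowing chondrogenesis. Don't count on ITS+ instead, since the protective component is unidentified.

Before booking the bioreactor, run pilot gels with and without SPE-IV. Replace the medium daily for three days and every two to four days thereafter. Around day 10, examine undigested gels by live/dead staining. The dose comes from a single laboratory, so confirm that it suits your cells.

At day 21, release cells from spare gels with agarase and confirm conversion by flow cytometry for intracellular procollagen IIB, gating on live cells. Then randomize each donor's supplemented gels to loaded and unloaded groups, keep their medium identical, harvest them together, and compare expression within donors.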